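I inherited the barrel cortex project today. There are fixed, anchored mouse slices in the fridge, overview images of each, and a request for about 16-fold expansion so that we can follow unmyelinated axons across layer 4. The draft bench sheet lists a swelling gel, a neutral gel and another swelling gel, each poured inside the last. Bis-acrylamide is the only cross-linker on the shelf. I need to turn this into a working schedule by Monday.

Since nothing gets cleaved, I have to think about what each gel leaves for the next one to react with. Any bis that joined a chain at just one end still has a free vinyl group. If I follow the draft, new chains can grow through those groups and fasten the networks together. I would expect that to hinder rearrangement and give less, or less uniform, expansion. Extra rinses won't help, because the groups belong to the polymer. I need to spend them with radicals before fresh monomer arrives.

My schedule will therefore run as follows.

1. I make the acrylamide/acrylate gel with about 0.075% bis, denature, and let it swell roughly fourfold in water.
2. I quench for 2.5 hours at 37 °C, gently rocking it in pure water with 0.2% ammonium persulfate and 0.2% TEMED. This bath must contain no monomer.
3. I give it 30 minutes in water at 37 °C, then 30 at room temperature, to avoid premature gelation later.
4. I immunolabel if required and swell it again in water.
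5. I polymerize uncharged acrylamide throughout it, or the next ionic soak would cost me about half the width.
6. I quench and wash a second time, since I have just added more bis, and check the fluorescence.
7. I infiltrate the second swellable gel, set it and expand it in water.

I'll log landmark distances throughout, because total expansion equals the factor held at the last gelation times the subsequent swelling. A loss during soaking implicates the stabilizing gel. Disappointing final swelling implicates linked networks, excess cross-linker or bad acrylate. I won't risk unstable gels by cutting bis before testing the quench.

I can't promise a particular gain, as some protocols manage without this treatment. Adjacent quenched and unquenched slices, registered before and after expansion, will let me judge scale, warping and axon continuity.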